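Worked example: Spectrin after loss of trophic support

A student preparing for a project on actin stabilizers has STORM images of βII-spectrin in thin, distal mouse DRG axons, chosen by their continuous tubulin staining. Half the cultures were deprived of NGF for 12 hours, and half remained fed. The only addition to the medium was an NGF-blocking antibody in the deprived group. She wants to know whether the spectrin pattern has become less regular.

Periodicity alone can mislead when a treatment also removes spectrin from stretches of axon, as 10 µM jasplakinolide can. These cultures received no stabilizer, and 12 hours of deprivation disorders spectrin without reducing its coverage. The standard analysis therefore answers her question.

She should bin localizations at 10 nm, autocorrelate successive 1,900 nm segments, and average the curves for each axon. She then compares the groups by amplitude, the peak near 190 nm minus the trough near 95 nm. A lower amplitude can be read directly as lost order.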